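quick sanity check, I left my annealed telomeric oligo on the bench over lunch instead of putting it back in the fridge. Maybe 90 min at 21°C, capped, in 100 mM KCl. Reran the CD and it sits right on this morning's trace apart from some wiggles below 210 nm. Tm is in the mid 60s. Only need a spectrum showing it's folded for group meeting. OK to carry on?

Yes, carry on. At 21°C you are over 40 degrees below the Tm, so the quadruplex stays folded, and 90 minutes in a capped tube won't harm the DNA. The matching CD trace confirms it.

The wiggles below 210 nm are noise, because chloride absorbs strongly there and little light reaches the detector. Plot the buffer-subtracted spectrum from 220 to 320 nm, which covers the diagnostic bands, and put the salt, temperature and Tm on the slide.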